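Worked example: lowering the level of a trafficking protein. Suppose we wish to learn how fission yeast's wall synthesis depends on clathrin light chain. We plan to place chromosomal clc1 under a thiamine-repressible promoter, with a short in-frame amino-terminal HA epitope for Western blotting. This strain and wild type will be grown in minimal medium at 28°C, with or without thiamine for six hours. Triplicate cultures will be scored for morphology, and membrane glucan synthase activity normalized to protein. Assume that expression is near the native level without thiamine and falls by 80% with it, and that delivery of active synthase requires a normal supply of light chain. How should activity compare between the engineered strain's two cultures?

Thiamine leaves about a fifth of the normal light chain, so less active synthase should reach the membrane. Could the HA tag be causing the defect instead? A short terminal epitope is usually tolerated, and both cultures carry it, so it cannot by itself create a difference between them. It would have to disable the protein almost completely to erase the response, and the engineered strain would then already look abnormal beside wild type without thiamine. Wild type also controls for thiamine itself. The fall in activity need not be 80%, since synthase delivered earlier can persist. Glucan synthase activity per milligram of protein should be lower in the thiamine-treated culture.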